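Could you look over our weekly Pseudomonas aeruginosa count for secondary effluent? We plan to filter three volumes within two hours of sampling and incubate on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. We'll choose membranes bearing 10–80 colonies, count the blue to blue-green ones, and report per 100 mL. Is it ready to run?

Overcrowding is the usual concern with effluent, but your 10–80 colony window covers that. I'm more concerned that a colony must match an ideal appearance or be dismissed untested. Such rules consistently lose whichever real cases depart from the ideal. In single-cell sequencing, for example, requiring every read from a chromosome copy to show a deletion throws out many real deletions, because misaligned reads can look normal.

Your ideal is blue, but most true effluent colonies on this medium happen to be brown-tinged, and those that are only blue or green are mostly something else. You would miss most of your target and largely report other bacteria.

Make two changes first. Treat blue, green and brown colonies, including mixtures, as presumptive. Then restreak each straight onto the same agar and incubate as before, which is cheap at eight per plate. As a provisional estimate, a quarter won't regrow, although nearly every real P. aeruginosa will. Base your weekly figure on those that regrow in any of these colours.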